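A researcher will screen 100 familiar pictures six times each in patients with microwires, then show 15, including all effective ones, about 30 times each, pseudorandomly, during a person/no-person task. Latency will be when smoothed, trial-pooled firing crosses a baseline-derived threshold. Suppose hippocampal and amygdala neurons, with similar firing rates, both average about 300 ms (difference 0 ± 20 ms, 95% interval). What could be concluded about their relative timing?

The obvious reading is that responsive neurons in the hippocampus and amygdala begin firing at about the same time on average, roughly 300 ms after the picture appears. The interval makes this more informative than a bare failure to find a difference, because it argues against a mean lead of more than about 20 ms in either direction.

That reading could fail if the method delayed one region's estimates enough to conceal a real lead. Threshold crossing depends on baseline variability and response strength, so weaker responses can appear to start later. Here, however, firing rates are similar, and both regions share the same screening, task, trial numbers, smoothing and threshold rule. Any shift introduced by the method should be largely common to both and cancel in the difference. To hide a substantial lead, a remaining bias would have to be both large and almost exactly opposite to it, and nothing here suggests that.

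The straightforward conclusion holds. For neurons responding to familiar pictures in this task, mean onset latencies in the two regions agree to within about 20 ms. This counts against one population responding, say, 50 or 100 ms before the other. A lead of a few milliseconds, enough for a direct synaptic connection, still lies within the interval, so the finding is one of similar average timing at that resolution.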